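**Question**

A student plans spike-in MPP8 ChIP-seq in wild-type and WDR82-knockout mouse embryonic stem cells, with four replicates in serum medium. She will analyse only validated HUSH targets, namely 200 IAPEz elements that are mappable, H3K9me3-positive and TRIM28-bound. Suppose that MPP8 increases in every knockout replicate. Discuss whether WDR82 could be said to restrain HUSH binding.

**Model answer**

The design equates a complex with one of its members. A supposedly specific handle that also catches a second population transfers that population's properties to the first. Thus OX40-Cre, a mouse tool for deleting genes in T cells, also acts in epidermis, and disease originating in skin gets ascribed to T cells.

Here the antibody collects MPP8 whether or not it belongs to HUSH. Both forms can occupy one element, so target validation cannot separate them, and the student would overestimate HUSH in the knockout.

Her conclusion would in fact have the wrong sign. In these cells, WDR82 loss increases independent MPP8 binding at TRIM28-bound IAPEz elements while TASOR, the defining HUSH subunit, falls.

She should profile TASOR, preferably endogenously tagged, in both genotypes and infer occupancy from it. She should also widen the analysis and stratify MPP8 changes by TRIM28 binding. A matching gain at TRIM28 sites that lack TASOR would point to an effect outside HUSH.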